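What does a test prove about cases it was never tried on? The PCR used to serotype Listeria works for most common strains, but certain others give the bands of the wrong serotype. Repeating it merely repeats the mistaken identification.

Similarly, a mouse line for deleting genes in brown fat looks exclusive when a few organs are tested, yet also acts in the brain's choroid plexus. In both cases, a limited survey hides additional targets.

Exercise.

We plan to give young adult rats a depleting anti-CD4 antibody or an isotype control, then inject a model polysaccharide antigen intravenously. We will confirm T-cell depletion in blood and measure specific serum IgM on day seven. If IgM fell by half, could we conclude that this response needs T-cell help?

Solution. The inference equates everything a reagent hits with one cell type, although unsurveyed populations may be hit too and have their functions misattributed. CD4 corresponds to the PCR pattern, and the spleen to the unexamined brain structure. Losing antibody-producing cells there would mimic losing help.

We could not conclude it. In rats, unlike mice, most marginal zone B cells carry CD4, nearly half at about T-cell levels, and these cells respond to blood-borne polysaccharides. Staining predicts their depletion, with follicular cells spared, though this hasn't been measured.

Count splenic CD45RA-positive, HIS57-bright cells and follicular cells in both groups. If marginal zone numbers fall, retest by depleting through TCRαβ, confirming that those B cells remain.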